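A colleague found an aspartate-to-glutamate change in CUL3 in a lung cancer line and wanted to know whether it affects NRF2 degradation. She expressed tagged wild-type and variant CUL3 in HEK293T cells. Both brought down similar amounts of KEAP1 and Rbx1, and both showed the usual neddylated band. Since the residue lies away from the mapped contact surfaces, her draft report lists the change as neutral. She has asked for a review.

The blots support normal assembly, but none shows that KEAP1 still captures NRF2. A cullin substitution, even a conservative one at a remote position, can apparently loosen the adaptor's hold on its substrate while all three checks stay normal. The report could be assigning full activity to a ligase with little or none. I would request the following work, especially the second and fourth items.

1. Compare empty vector, wild type and variant at matched CUL3 and KEAP1 expression. Titrate to a nonsaturating dose at which wild type clearly lowers NRF2. With S as normalized NRF2, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One is wild-type behavior, and zero is no effect. Without a clear wild-type effect, the number is meaningless.

2. Pull down KEAP1 in all three conditions and divide recovered NRF2 by recovered KEAP1. Treat briefly with MG132 first and confirm similar inputs, because NRF2 left over by a failing ligase can disguise weak binding.

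3. Read the existing blots alongside that result. Normal assembly with low recovery points to poor capture. If recovery is normal but degradation fails, examine ubiquitin transfer.

4. Return to the lung line. Knock down CUL3 and KEAP1 separately there and in several wild-type lines, verifying each knockdown. NRF2 should climb wherever the ligase was working. If it stays flat only in her line, the pathway is probably already off. Sequence KEAP1 and the NRF2 degrons too, since mutations there could do the same.

5. Measure NRF2 half-life, ubiquitination and mRNA, using degron-mutant NRF2 as a negative control. If there is a defect, try rescuing it with wild-type CUL3.

The evidence for this kind of defect is narrow and qualitative, and her variant may well be harmless. Until she has tested it, the report should say that it assembles normally and that its effect on NRF2 is unknown.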